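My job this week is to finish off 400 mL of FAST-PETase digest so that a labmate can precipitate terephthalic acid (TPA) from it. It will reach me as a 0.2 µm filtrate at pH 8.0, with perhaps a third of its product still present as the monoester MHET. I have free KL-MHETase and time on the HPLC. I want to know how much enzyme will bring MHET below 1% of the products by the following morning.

This is a filtrate, so there is no solid PET left in it. That settles how I should choose the dose.

I would be more careful if powder were still being digested. On dilute PET powder, free KL-MHETase cuts into FAST-PETase's first-day conversion even while making the TPA purer, and a middling dose only comes out ahead toward 48 hours. That result varies between labs, so for such a job I would check total conversion at harvest against FAST-PETase by itself. In my bottle, though, there is no breakdown of plastic left to slow. I can simply add enough enzyme to clear the MHET.

First, I will run the starting liquid against standards for TPA, MHET and the diester BHET. This tells me how much MHET I have and gives me a total for checking recovery.

Second, I will set out 1 mL portions with a twofold dilution series of KL-MHETase, leaving one untreated. They will sit overnight at our usual working temperature for the enzyme. Hydrolysis releases acid, so I will make sure the buffer holds them near pH 8.0.

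Third, I will quench them all in the same way, spin out the protein and inject them. For each, I will divide the moles of MHET by the summed moles of the three products. That sum should stay about level, because each MHET becomes one TPA.

Fourth, I will take the lowest dose that gets below 1%, multiply the amount by the remaining volume in milliliters, and add a modest excess. A little too much costs me only some enzyme.

Finally, I will treat the bottle under the same conditions and inject a sample in the morning. If MHET is still above target, I will top up the enzyme and let it run longer. Once it is below 1%, the bottle goes to my labmate.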